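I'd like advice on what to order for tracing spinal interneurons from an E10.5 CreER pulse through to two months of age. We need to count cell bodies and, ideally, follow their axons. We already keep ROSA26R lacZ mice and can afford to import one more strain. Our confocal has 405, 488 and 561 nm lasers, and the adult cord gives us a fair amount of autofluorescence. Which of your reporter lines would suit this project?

I'd import Ai14, the Rosa26 CAG-driven tdTomato Cre reporter. It suits your 561 nm laser, recombines readily after a single pulse and stays bright in adults. It fills both cell bodies and axons, usually well above cord autofluorescence. Your ROSA26R mice are useful for piloting timing, but show axons poorly.

Cross homozygous reporter females to CreER males and try roughly 25 to 75 mg/kg tamoxifen at E10.5, going lower if you want separable axons. Include oil-only litters, because Ai14 can recombine without tamoxifen with some drivers. Have foster mothers ready too, as treated dams often need a cesarean around E19.

At two months, perfuse with 4% paraformaldehyde and cut 30 to 50 µm transverse sections for counts, or thicker longitudinal ones for axons. Native fluorescence usually suffices, with anti-RFP for fine branches. That leaves 405 for DAPI and 488 for an identity marker. Leave green unstained on a few sections to recognize lipofuscin, which glows in both channels, and quench it with TrueBlack if necessary.

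Ai9 is essentially equivalent if easier to obtain. Choose the Tau reporter with membrane GFP and nuclear lacZ instead if your progenitors also make many glia, since it restricts labeling to neurons and simplifies counting, though it generally needs antibody staining.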